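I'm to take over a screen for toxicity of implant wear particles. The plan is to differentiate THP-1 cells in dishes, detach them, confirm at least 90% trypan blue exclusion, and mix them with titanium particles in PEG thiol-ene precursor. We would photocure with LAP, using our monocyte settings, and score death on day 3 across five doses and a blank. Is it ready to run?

I notice that the settings are borrowed from cells in a different condition, and that the health check comes before the stressful step. Resistance to a stress needn't carry over when cells differentiate, and being alive beforehand doesn't show that they will withstand it.

Our cure suits monocytes, but we'd be applying it to freshly detached macrophages, which can survive it poorly. Radical sensitivity is the suspected reason, though detachment or unsuitable adhesion ligands could contribute. Heavy death in the blanks would leave little room to see a dose response, and I might miss real toxicity. Experience differs among labs, so I'll check particle-free gels on days 1, 3 and 7 before committing the screen.

I'll also reverse the order. Untreated monocytes will go into the precursor at 5 million/mL, and the cured gels will get 200 nM PMA for 72 hours, followed by two washes. Since the cells will now meet the particles while differentiating, I need to confirm CD11b and CD68 at every dose, with plastic-differentiated macrophages as the reference. If the blanks stay viable and the markers match, the screen can start.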